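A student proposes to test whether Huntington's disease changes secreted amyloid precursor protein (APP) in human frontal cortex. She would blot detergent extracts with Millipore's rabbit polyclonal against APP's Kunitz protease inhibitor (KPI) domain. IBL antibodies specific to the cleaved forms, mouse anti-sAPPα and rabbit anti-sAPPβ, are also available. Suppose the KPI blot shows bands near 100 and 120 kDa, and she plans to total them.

Question 1. What would her total contain?

It would contain an unidentified protein. With this antibody and this kind of extract, only the 120 kDa band aligns with cleaved APP. The 100 kDa band cannot simply be assumed to be more of the same.

Question 2. How should she assign and measure the bands?

On one or two extracts, she should image anti-KPI and anti-sAPPα in separate fluorescence channels, probing adjacent lanes separately for sAPPβ. Her references are the upper IBL bands, since the lower ones come from APP695, which lacks KPI. She should quantify the aligned KPI band and the unmatched one separately. Whether the latter would distort a Huntington's comparison is an open question, so she should analyze with and without it and report both if they disagree.

Question 3. Can she call the aligned band secreted APP?

She cannot, because full-length APP can also carry KPI and migrates close to both cleaved forms. She should report that band as pooled KPI-containing APP.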